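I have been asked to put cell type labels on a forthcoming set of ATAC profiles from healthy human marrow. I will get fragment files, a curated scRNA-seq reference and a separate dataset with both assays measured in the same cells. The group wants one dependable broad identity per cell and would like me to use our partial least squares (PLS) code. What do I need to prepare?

Ordinarily I would train on peaks, but in this tissue that gives more wrong broad labels than gene activity does. Moving to Seurat would not remove the problem, so the input is what I must change.

I'll keep the paired cells as my bridge and pool fragments by gene, using the conventional gene body plus 2 kb upstream. Bridge and query need the same definitions and normalization.

Next I'll code each reference label as +1 for members and −1 for other cells, and fit PLS on reference RNA, initially with one component per label. I'll score the bridge RNA and rescale as Φ-Space does, leaving the scores continuous. A second model will learn those scores from bridge gene activity. After applying it to the query and rescaling, I'll take each cell's top label. Those settings are workable, though not necessarily the best.

I suspect pooling quiets the noise in sparse peaks, but better tuning or a bigger bridge might close the gap. I needn't settle that first. I'll build the gene activity matrices.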